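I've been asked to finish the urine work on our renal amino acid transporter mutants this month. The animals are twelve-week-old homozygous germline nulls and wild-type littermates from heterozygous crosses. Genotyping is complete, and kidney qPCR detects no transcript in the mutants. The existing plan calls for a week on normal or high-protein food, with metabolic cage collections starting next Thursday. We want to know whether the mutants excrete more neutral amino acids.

Is there any reason to delay? I would wait if we had just switched the gene off in adult tubules. Those cells live a long time and can go on using previously made transporter for weeks, particularly in cortex, however good the qPCR looks. These mice, though, inherited two null alleles. Their kidneys never made the functional protein, so there is no old supply to decay. A five-week wait and a depletion time course would tell me nothing. Next Thursday stands.

Here is what I need to do.

1. I'll check ear tags against the genotypes and allocate littermates to the two diets, balancing sex and age.
2. I'll start the planned isocaloric diets, using 18% and 40% casein, seven days before collection.
3. During the last three of those days, I'll get the mice used to the metabolic cages and offer food for 16 hours from lights-off. I'll weigh them daily.
4. I'll make two consecutive 24-hour urine collections, recording volume and food and water intake, and freeze the samples promptly.
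5. I'll then take plasma and kidneys at a consistent time of day. A routine blot will document the null for the paper.
6. I'll have the full amino acid panel and creatinine measured in urine and plasma, with the samples coded.
7. I'll calculate daily excretion as urinary concentration multiplied by daily volume. Fractional excretion is (urine amino acid × plasma creatinine) / (plasma amino acid × urine creatinine). I'll compare genotypes within each diet and test the genotype-by-diet interaction, counting each mouse once.

Higher fractional excretion will point to impaired reabsorption. If the difference is small on both diets, I'll report a small effect of lifelong absence. Other carriers may have compensated during development, as in any constitutive knockout, but postponing the collection would not change that.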